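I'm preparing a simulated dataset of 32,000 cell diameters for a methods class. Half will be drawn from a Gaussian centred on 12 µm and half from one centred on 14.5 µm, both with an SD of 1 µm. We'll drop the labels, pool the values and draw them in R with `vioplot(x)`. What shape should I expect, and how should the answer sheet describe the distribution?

Sampling noise is the usual concern, but 32,000 draws will give you much the same outline with any seed.

What matters more is that you'll be counting peaks on a curve whose smoothness the software chooses. Smoothing spreads each observation over its neighbourhood, so two nearby peaks spill into the valley between them. A shallow valley can vanish even when the data establish it well.

Equal Gaussian groups have two modes once they are more than 2 SD apart. Yours are 2.5 SD apart, so the valley is real but shallow. At that spacing, expect default `vioplot` to draw one bulge, probably because it smooths too much, though versions may differ. Your class would then call a bimodal distribution unimodal.

The answer sheet should say that there are two modes, and that a single bulge cannot justify "unimodal", even with this many points. Have the students run `diptest::dip.test(x)` on the unrounded values, where a small p-value is evidence against one mode. Then have them redraw the data with `DataVisualizations::MDplot` and a finely binned histogram, both of which should show the two peaks.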